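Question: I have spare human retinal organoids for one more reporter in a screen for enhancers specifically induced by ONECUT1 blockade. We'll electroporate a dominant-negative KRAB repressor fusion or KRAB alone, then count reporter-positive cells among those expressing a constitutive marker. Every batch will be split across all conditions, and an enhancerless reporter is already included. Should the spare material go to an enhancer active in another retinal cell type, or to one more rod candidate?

Best answer: Organoid batches vary notoriously, but splitting each across all conditions keeps that from masquerading as a treatment effect.

Your choice matters because the screen seeks selective responses to a manipulation that may have widespread consequences. In any such screen, a treated-to-control ratio combines what happened to that particular target with what happened to everything. Separating the two takes something that can respond but has no particular reason to.

Another rod candidate can't do that job, since you would read its rise as another hit. The enhancerless reporter may be too quiet to do it. If your fusion lifts enhancers broadly, you would overcount specific responders with no way of noticing.

The precedent is chick retina, where a Onecut1 fusion to the Engrailed repressor can raise even unrelated enhancers some 2- to 4-fold above the repressor-only control, unseen by an enhancerless reporter. Nonspecific activation and increased differentiation are both possible explanations. KRAB in organoids may behave differently, so treat this as grounds for a check.

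Take the first option. Choose an enhancer whose activity and cell type are not specifically controlled by ONECUT1, put it in the candidates' backbone, and verify countable signal at your harvest age. Run it with both the fusion and KRAB alone, aiming for four biological replicates in each of two experiments. Its fold change should show whether you have a broad rise and how large it is. Accept only candidates that increase significantly and clearly beat that fold change in both experiments.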